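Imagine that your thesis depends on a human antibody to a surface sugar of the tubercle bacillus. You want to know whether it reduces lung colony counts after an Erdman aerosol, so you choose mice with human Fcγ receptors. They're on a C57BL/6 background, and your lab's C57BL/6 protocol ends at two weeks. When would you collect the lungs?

Collect them at about three weeks. The shared background is misleading here: with no treatment at all, these mice have fewer lung bacteria than wild-type mice at week two, though they've caught up by week four. When your controls start low, you may struggle to see an antibody push the count lower. So use about 18 colony-forming units, and give 50 micrograms of antibody intraperitoneally the day before infection and ten days after it. Unless your own colony's counts justify going earlier, compare treated and control humanized lungs around day 21.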